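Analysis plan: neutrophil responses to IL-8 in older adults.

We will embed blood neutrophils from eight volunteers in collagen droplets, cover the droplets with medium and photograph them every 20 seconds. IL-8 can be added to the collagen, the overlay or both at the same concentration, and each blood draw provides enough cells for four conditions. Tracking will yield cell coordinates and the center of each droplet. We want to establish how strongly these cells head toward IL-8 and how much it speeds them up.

Directional movement will be judged against droplets without IL-8, and movement in droplets with IL-8 on both sides will not be subtracted from the primary estimate. Cells can creep outward even when the added concentrations match, possibly because collagen binds attractant and leaves a shallow gradient. Subtracting that movement could erase real chemotaxis. For scale, a drift of 0.5 µm/min would halve a response of 1 µm/min.

**Conditions.** Every volunteer will contribute gradient (overlay only), baseline (no IL-8), uniform (both) and reversed (collagen only) droplets. All will share one frame interval and contain stationary beads to reveal jitter, which inflates speed.

**Measurements.** Pilot recordings will determine a single window, allowing for a response that may peak around five minutes and wane after ten. With r as distance from the center, outward velocity is v = mean[r(t+Δt) − r(t)]/Δt. Speed s is mean step length divided by Δt, and the chemotactic index is v/s.

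**Outcomes.** After verifying that baseline v is near zero, we will estimate chemotaxis as v(gradient) − v(baseline) and chemokinesis as s(uniform) − s(baseline). Confidence intervals will be calculated across volunteers.

**Validation.** Reversed droplets should have negative v, although their different exposure history may change its magnitude. Because baseline cells move too little to expose motility artifacts, we will also randomly rotate stimulated tracks about their origins, excluding those near the rim. Gradient v should exceed the rotated values.

**Reporting.** Uniform v will appear separately. If it is positive, v(gradient) − v(uniform) will be labeled conservative, and a null difference will not be read as absent chemotaxis. If there is no drift, that subtraction is acceptable. Evidence for the drift is limited, binding is untested, and consumption or edge effects may contribute, so we will apply no fixed correction.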